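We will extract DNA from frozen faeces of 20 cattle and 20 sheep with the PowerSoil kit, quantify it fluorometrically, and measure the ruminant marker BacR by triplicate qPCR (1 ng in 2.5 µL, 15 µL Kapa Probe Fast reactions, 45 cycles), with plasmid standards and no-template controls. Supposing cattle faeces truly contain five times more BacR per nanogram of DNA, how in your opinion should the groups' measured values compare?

The cattle group should measure about five times higher than the sheep group in BacR copies per nanogram. At close to 100% amplification efficiency, that means cattle samples crossing threshold roughly 2.3 cycles earlier, a difference of 0.7 log10 units.

Faeces do contain polymerase inhibitors, and plasmid standards would not reveal their effect. To distort this comparison, however, they would have to survive purification, remain active in the reaction and affect one species substantially more than the other. PowerSoil includes a step that removes humic substances and similar inhibitors. Its faecal extracts also typically contain roughly tens of nanograms of DNA per microlitre, so reaching 0.4 ng/µL means diluting them tens of times, followed by another sixfold in the reaction. Little inhibitor should remain, and these two similar faecal types receive the same treatment. BacR is also normally abundant in ruminant faeces, so 1 ng should put samples well above the detection limit, making false negatives unlikely.

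Fluorometric quantification suits the design because it measures double-stranded DNA with little interference from co-extracted material, and equal DNA input removes differences in total extraction yield. Triplicate qPCR should resolve a 2.3-cycle shift comfortably. Variation between animals will be the main source of scatter, so individual cattle and sheep may overlap and the observed ratio will not be exactly five. Compare log-transformed values with 20 animals per group, and report the fold difference with its confidence interval.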